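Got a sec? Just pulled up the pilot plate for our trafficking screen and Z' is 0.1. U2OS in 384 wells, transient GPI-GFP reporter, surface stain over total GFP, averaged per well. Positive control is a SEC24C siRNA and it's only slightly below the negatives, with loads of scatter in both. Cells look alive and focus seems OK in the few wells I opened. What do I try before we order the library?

Hold off on the library. My first suspect is a weak positive control, because SEC24D can cover for SEC24C in GPI-anchored protein export, with transient transfection adding the scatter. I'd work through these in order.

- Widen the window. Try SEC24C plus SEC24D, TMED10, or SAR1A plus SAR1B for 72 hours. Include brefeldin A at about 5 µg/ml, added before the reporter reaches the surface.
- Check siRNA delivery. A PLK1 or other lethal siRNA should kill most cells. If it doesn't, titrate lipid and cell number.
- Reduce reporter noise. Reanalyse the pilot per cell, subtract background, exclude untransfected and saturated cells, and take well medians separately for low, medium and high expressers, using the same GFP boundaries throughout. Keep the bright cells, since losing one COPII paralog may only show when heavy cargo load outruns the other. If SEC24C separates better in that bin, score the screen there, imaging enough fields for 50 to 100 bright cells per well. A sorted, stable, inducible line is the lasting fix for noise, but test several induction levels, as low expression could hide partial defects.
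- Look at a plate heat map. Edge effects suggest evaporation or uneven seeding, while stripes suggest dispensing or washing. Resting freshly seeded plates at room temperature for 30 minutes helps with settling.

Do the reanalysis today, then run one plate with at least 16 wells per control. If brefeldin separates cleanly but the siRNAs don't, work on knockdown. If nothing separates, switch to RUSH GPI-GFP, since accumulated surface reporter can hide slow export.

I'd order once an siRNA control gives a Z' around 0.4 to 0.5 on separate days, although 0.3 can be workable with replicates.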